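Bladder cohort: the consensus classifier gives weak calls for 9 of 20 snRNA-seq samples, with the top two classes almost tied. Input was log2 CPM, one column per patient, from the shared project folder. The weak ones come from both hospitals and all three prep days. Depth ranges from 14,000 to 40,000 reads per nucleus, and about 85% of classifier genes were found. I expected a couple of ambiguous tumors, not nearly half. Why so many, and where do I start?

My best bet is a mismatch between nuclear pseudobulks and a classifier built on bulk tumor RNA. Nuclear counts favor long, intron-rich genes and capture cell types in different proportions, so pooling all nuclei doesn't reliably recreate bulk, and normal cells can pull a tumor away from its class. A single bad batch is unlikely given the spread, and your depth and gene coverage should usually be adequate.

Start with the full classifier output. For all 20 samples, list the top correlation, the separation level, the two leading classes and the malignant fraction, then see which pattern fits.

- If ties involve stroma-rich, or track the nonmalignant fraction, composition is likely. See whether they resolve in the malignant-only pseudobulks described below.
- If correlations are modest throughout, suspect the nuclear mismatch. Try pseudobulks from exon-only counts to reduce the length bias, and see whether separation improves.
- If correlations are good but ties involve luminal papillary, luminal nonspecified and luminal unstable, those centroids are simply close. Reporting them as luminal is reasonable.
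- If luminal and basal/squamous tie, the tumor may be mixed. Check whether GATA3 and PPARG versus KRT5 and KRT14 mark separate malignant populations after doublet and ambient RNA cleanup, and report the proportions if so.

Before changing much, find out how the shared file was made. Rebuild one weak and one confident sample by summing raw counts and taking log2(CPM + 1). If they don't match, look for gene centering, batch correction or averaging of logged values, and rebuild all 20. Check nuclei per patient too, since reads per nucleus can hide a thin pseudobulk, and see whether outdated symbols explain the missing 15%.

If the file pools all nuclei, build your primary profiles from malignant nuclei only, identified by markers and inferred copy number. This doesn't help in every tumor type, and removing stroma undermines the stroma-rich call itself, so keep the all-nuclei version and check both against matched bulk where you can.

Also confirm that these tumors are muscle-invasive, because the consensus classifier was built for those. Non-muscle-invasive cases belong in the UROMOL classifier.

If the ties persist or the two versions disagree, bulk RNA-seq on adjacent tissue from a few weak and confident cases is the best comparison, with GATA3 and KRT5/6 staining as a cheaper, coarser check. Report unresolved tumors as indeterminate, with both classes listed.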